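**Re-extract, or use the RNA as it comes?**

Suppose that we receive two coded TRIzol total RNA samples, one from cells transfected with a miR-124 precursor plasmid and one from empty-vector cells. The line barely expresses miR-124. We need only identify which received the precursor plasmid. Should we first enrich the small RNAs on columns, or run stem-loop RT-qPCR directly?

**Best answer**

Both a product and its template may be present, and an assay that sees both overstates the product. That misleads you only if your conclusion depends on telling them apart.

Stem-loop assays can indeed detect carried-over plasmid despite clean no-RT controls, probably because reverse transcriptase copies DNA. Measuring expression would therefore call for DNase and a mock-treated comparison.

But you are asking only where the plasmid went. Its DNA and the extra miRNA both belong to the same sample, so any inflation points to the correct tube. Skip the enrichment, reverse transcribe 10 ng of each, and assign the precursor plasmid to the sample with the much stronger signal.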